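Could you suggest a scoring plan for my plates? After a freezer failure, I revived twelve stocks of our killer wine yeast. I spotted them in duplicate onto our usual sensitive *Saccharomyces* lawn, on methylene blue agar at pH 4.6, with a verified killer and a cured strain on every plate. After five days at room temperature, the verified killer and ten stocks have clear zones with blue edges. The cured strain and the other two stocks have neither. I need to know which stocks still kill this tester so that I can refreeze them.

You can make the decision from the plates as they are. Extra incubation and cell shape counts matter when someone wants to declare a lawn unresponsive to a toxin, since surviving cells can elongate and form a late white ring without clearing or staining. Your lawn is serving as an indicator of killing, and a change in its shape would not alter which stocks you keep.

Start with the controls on each plate. The verified killer made a zone, so the medium and tester are working. The cured strain made none, so a growing spot alone does not produce that appearance.

Next, confirm that the duplicates agree and that all twelve spots grew well, because a poorly revived stock could look inactive. Repeat any doubtful spot from a fresh culture.

Then record the zone widths and blue edges, and refreeze the ten stocks that kill. Label the other two "no killing detected on the sensitive tester; morphology not assessed," and replace them from a working stock. You do not need to keep the plates any longer.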